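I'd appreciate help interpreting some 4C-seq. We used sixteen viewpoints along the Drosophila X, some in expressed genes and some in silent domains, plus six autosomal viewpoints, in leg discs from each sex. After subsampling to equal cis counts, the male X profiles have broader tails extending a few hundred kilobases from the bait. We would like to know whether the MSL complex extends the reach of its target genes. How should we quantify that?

Start by simulating how far the tails broaden when the X merely loses its paired homolog. Represent each copy as a self-avoiding, semiflexible polymer of 10 kb beads with fixed chromatin labels. In one condition, begin with the copies aligned and tether about 100% of active, 75% of Polycomb and 50% of remaining beads. In the other, begin with them separated and untethered, and let them refold. Sample a few hundred trajectories each, recording contacts within 160 nm of your bait beads.

This matters because a solitary fibre seems to bend more readily, shifting contacts outward without help from MSL. Subsampling equalizes counts but leaves that physical difference in any ligation assay.

For simulated and measured profiles alike, take the median across baits at each distance and fit a log-log slope over the linear range, trying 50–375 kb first. Keep expressed and silent baits separate, and use autosomal baits and replicates to gauge background variation.

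Similar male flattening in both classes fits lost pairing. Extra flattening at MSL targets suggests an additional contribution. Treat that division as approximate, since it depends on one model and the flexibility has not been measured.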